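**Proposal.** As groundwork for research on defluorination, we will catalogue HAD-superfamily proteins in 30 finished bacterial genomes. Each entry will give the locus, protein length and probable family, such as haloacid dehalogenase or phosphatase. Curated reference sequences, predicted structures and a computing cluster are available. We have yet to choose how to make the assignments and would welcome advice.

**Review.** Fragmented genes often trouble such catalogues, but these genomes are finished.

Assigning function without assays does invite the question of whether resemblance is enough. It misleads when the distinction sought depends on details that cut across the groups being recognised. That happens within the haloacid dehalogenases, where defluorination depends partly on the C-terminus and other residues outside the active site. Neither clades nor simulated pocket compactness separate defluorinators, and a classifier trained on full-length assayed sequences is the better, if lightly tested, guide.

These entries, however, stop at probable family. Families are defined by shared ancestry and conserved sequence features, which are exactly what ordinary homology methods detect. No entry claims that an enzyme cleaves a particular substrate.

Use the standard approach. Search the proteins against curated family profiles, apply each profile's recommended threshold, and record the best-supported family, leaving proteins without a qualifying match unassigned.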